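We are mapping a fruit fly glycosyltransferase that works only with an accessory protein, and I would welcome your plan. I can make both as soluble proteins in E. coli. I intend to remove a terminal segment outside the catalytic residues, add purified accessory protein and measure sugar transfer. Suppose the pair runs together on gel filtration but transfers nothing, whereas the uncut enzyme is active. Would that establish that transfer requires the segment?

It would not, until you have also tried making the pair in one cell. When the ExoS catalytic domain is produced in E. coli without its tail, it binds 14-3-3β but is inactive after mixing. Co-expressed with that partner, it is active. The domain with its tail works after simple mixing, so both of your reassuring observations can accompany a false negative.

Why should sharing a cell matter? Probably the partner serves as a chaperone, shielding an aggregation-prone surface while the enzyme is being made. It could also be that expression or purification just leaves more active complex in one preparation. Your next experiment is the same under either explanation.

The effect is known for that ExoS truncation, so find out directly whether your fly enzyme shares it. Co-express the shortened enzyme with its accessory protein, purify them together, and assay them next to the separately made mixture. Match the strain, induction, enzyme concentration and partner excess. Add a co-expressed catalytically dead mutant to catch stray activity. Should transfer appear only with the co-expressed truncation, conclude that the reaction can run in vitro without the segment.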